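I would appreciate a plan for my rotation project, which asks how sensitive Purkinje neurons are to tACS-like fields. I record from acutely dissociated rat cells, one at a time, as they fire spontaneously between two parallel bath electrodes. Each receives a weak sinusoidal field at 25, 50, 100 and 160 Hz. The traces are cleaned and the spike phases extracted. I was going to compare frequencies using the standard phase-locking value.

Go ahead with that measure. It can mislead in the intact cerebellar circuit, where cells facing opposite ways feed a shared target and give it two firing phases that cancel. Your cells are dissociated, so each has one orientation and no converging input. A weak field should simply favor one part of the cycle.

For each cell and frequency, calculate |mean(exp(iθ))| from equal numbers of spike phases θ. Because the cells fire regularly, compare with unstimulated firing scored against the same sine wave. Then average the per-cell values and plot them against frequency.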